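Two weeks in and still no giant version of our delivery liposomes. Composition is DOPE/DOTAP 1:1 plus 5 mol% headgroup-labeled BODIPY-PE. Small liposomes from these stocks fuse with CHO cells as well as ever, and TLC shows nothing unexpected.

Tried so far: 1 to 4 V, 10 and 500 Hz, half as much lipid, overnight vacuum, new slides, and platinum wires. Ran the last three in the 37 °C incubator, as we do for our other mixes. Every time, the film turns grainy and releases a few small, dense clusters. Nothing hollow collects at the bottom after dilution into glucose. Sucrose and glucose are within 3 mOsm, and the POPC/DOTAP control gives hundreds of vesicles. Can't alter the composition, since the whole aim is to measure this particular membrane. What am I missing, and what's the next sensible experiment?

The variable you haven't tried is cold. DOPE/DOTAP 1:1 alone forms bilayers, but 5% of a headgroup label promotes connections between them from about room temperature upward, so they can't peel apart. That would explain the dense grains and the indifference to electrical settings, and the incubator works against you. The mechanism is an inference, but the fix is cheap to test.

1. Make identical films on plasma-cleaned ITO for 3 ± 1 °C and room temperature, with a POPC/DOTAP control at each.
2. Chill the cold chambers and salt-free sucrose before hydration, keeping the dry films sealed against condensation.
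3. Run for three hours, starting from your control's usual settings, or about 1 V per mm of gap at 10 Hz. You'll probably need more amplitude, so step it up in further cold runs, tracking size and yield.
4. Image in the chamber while still cold, then harvest into matched glucose. This separates failure to form from collapse on dilution.
5. Let them settle for 30 minutes at 20 °C on glass coated with avidin (1 mg/mL for 10 minutes, then rinsed) to limit adhesion. Once formed, they can be imaged at room temperature. Bright fluid domains or a lack of flicker are no reason to reject them.

If cold electroformation fails, check the actual chamber temperature, then try PVA-assisted swelling at 4 °C, alongside a dye-free diagnostic film to test the label's role. If that fails too, cryo-EM or SAXS on the delivery formulation would be more informative. Report your swelling and measurement temperatures, since the cooler membrane may differ from what cells meet at 37 °C.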